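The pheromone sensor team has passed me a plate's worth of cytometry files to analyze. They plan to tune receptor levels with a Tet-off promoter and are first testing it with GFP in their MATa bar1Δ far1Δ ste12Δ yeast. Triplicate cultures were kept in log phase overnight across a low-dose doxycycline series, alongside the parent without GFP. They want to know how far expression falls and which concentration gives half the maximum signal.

The genotype includes ste12Δ, and the only thing added was doxycycline. That settles the question I would normally ask about data from this team.

When pheromone activates the mating pathway, sensitized yeast can accumulate about three to four times as much reporter per cell from any promoter, even with FAR1 deleted. In that situation I would correct by side scatter and compare against constitutive reporters. But the effect requires pathway activation and Ste12, and these cultures have neither. Ordinary fold changes will answer the question.

I will gate single cells consistently and take each well's median fluorescence on a linear scale. From that I will subtract the parent's value at the same doxycycline concentration, then divide by the background-subtracted value without drug. Fitting a sigmoidal curve to each replicate series will give me the half-maximal concentration and its spread.

If the highest doses are indistinguishable from the parent, I will give fold repression as a lower bound. The team can have their curve from the files already in hand.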